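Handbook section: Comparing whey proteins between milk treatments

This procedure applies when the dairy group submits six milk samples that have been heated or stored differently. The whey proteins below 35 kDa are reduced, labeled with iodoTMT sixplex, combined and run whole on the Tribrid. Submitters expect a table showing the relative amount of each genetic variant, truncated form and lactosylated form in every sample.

1. Pair CID at 25% with HCD at 80% for every precursor. Whole proteins need gentle fragmentation for sequencing and harsh fragmentation for reporters. A lone 30/40/50% stepped HCD scan identifies more, but may fully quantify just a quarter of the labeled forms, even when its ratios look right.
2. Promise no more than identifications × cysteine-containing fraction × 0.6, because pairing roughly doubles completeness but still leaves gaps.
3. Measure completeness on a test injection and revise that estimate, since the defaults come mostly from bacteria.
4. Apply stepped FAIMS voltages and a 2 m/z window to improve yield while restraining interference.
5. Merge reporters from all scans within 10 ppm in deconvolved mass and 30 seconds, which slightly improves precision.
6. Report only cysteine-containing forms with six reporters, because signal on untagged forms suggests co-isolation.
7. Run whey labeled at known ratios in an evenly labeled second proteome to reveal compression.
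8. Fractionate the pool only when necessary, as extra depth costs disproportionate instrument time.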